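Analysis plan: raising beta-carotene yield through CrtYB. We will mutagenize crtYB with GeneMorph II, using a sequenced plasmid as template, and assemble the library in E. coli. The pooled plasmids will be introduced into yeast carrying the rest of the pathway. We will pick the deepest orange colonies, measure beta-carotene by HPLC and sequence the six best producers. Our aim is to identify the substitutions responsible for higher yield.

**Baseline.** We will retain part of the pool used to transform yeast and sequence four clones taken at random, without color screening. A mutation can dominate such a library from the outset, and the template read does not establish starting frequencies. Counting occurrences in producers could then favor an inert change: at 90% abundance, it would occur in all six roughly half the time.

**Prioritization.** A substitution common to the producers and present in the baseline clones will be classed as probable background. We will then start with producer-specific changes, favoring nearby substitutions of similar chemistry. A common substitution missing from the baseline will stay a candidate, with further baseline sequencing required before we report enrichment.

**Attribution.** All candidates, shared or otherwise, will be rebuilt individually in sequence-verified crtYB and compared with that parent by HPLC. Unshared changes that give no gain will be reassessed in a parent containing the shared change. We will advance those that raise yield over the corresponding parent.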